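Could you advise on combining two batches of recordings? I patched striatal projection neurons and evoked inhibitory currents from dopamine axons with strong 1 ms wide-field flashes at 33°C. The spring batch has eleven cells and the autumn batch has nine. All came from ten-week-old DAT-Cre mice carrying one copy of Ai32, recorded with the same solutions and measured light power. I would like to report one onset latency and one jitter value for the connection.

Pooling is reasonable here. Latencies need separating when some animals receive ChR2 from a virus and others from a reporter allele, because the reporter can add a steady delay without detectably raising jitter. Both of your batches carry one copy of Ai32, so there is no difference in route to produce that offset.

Measure the time from flash onset to current onset on every sweep. Take each cell's mean as its latency and its standard deviation as its jitter. Check the batches for ordinary drift, then summarize both measures across all twenty cells.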